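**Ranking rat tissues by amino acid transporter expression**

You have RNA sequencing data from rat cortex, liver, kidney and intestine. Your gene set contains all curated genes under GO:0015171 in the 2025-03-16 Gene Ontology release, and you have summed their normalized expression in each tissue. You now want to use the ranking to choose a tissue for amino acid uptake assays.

A Gene Ontology gene set inherits any errors in the links between terms, even when each gene is correctly annotated. This release places glutamate-gated ion channels (GO:0004970) under amino acid transporters. They conduct inorganic ions and are abundant in brain, so they can raise the cortex total without contributing to uptake. Filtering by evidence code will not remove them.

Rebuild the set before choosing a tissue.

1. List GO:0015171 and its is_a descendants with their definitions and directly annotated genes.
2. Mark contributing terms that do not require an amino acid to cross a membrane, and trace each to the faulty link.
3. Exclude the misplaced terms and their descendants, including GO:0004970.
4. Select genes again from direct annotations, retaining any with separate, valid transport support.
5. Review the gene families to confirm that receptors are absent and established carriers are present.
6. Recalculate the totals and ranking.

The shift depends on how much expression the removed genes supplied. Compare both totals in every tissue, and plan the assays from the corrected ones.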